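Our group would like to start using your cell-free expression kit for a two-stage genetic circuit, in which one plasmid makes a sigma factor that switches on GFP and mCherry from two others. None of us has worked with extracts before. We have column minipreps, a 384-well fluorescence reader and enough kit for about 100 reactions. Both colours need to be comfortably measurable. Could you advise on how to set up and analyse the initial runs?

Get each reporter working alone before assembling the circuit, and clean up your minipreps first, because residual RNase and salt inhibit extracts.

1. Use a PCR cleanup column, elute in nuclease-free water and prepare enough DNA for every run. Check that the kit supports your promoters, since sigma factors need E. coli core polymerase.
2. Thaw reagents on ice and make a master mix. Unless the kit instructions differ, run 10 µl reactions at 29 °C in a sealed black plate, avoiding bubbles.
3. Read every ten minutes for 16 hours, at about 485/520 nm for GFP and 580/615 nm for mCherry, with fixed gains that leave headroom.
4. Spend about 16 reactions on duplicate controls, including no DNA, the kit's positive control, each reporter alone and each with 0.5 nM sigma plasmid. Start reporters at 5 nM (about 10 ng/µl for 3 kb).
5. Use about 24 more to cross 0.1, 0.3, 1 and 3 nM sigma plasmid with GFP:mCherry plasmid amounts of 5:5, 3:7 and 1:9 nM, in duplicate. The genes share resources, so rebalancing usually beats adding DNA.

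Subtract the no-DNA trace and compare plateaus with the no-sigma controls, aiming for both colours at least tenfold above background. Expect mCherry to lag because it matures slowly. If only the kit control works, add some of your DNA to it, as a drop reveals inhibitors. Save the remaining reactions for repeats on different days.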